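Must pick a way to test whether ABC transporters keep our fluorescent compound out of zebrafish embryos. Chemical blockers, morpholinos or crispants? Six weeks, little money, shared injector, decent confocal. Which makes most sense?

Go with chemical blockers. They're cheap, need no injector, can inhibit several redundant transporters at once and should give you an answer in two or three weeks.

Start with cyclosporin A or PSC833 at about 5 to 10 µM for P-glycoprotein-type activity and MK571 at 10 to 25 µM for Abcc transporters. Add Ko143 at 1 to 5 µM for Abcg2 if you can afford it. Run a quick toxicity pilot, because damaged embryos take up dye and can look like a positive result.

Use embryos at one stage, say 24 to 48 hours, all dechorionated so that you're not measuring the chorion barrier. Preincubate with blocker for an hour, add your compound for one to two hours at 28°C in the dark, rinse and image promptly at fixed settings. Match DMSO throughout, ideally at 0.1%, and aim for ten to fifteen embryos per condition from each of three clutches. Include rhodamine B at about 0.5 to 1 µM as a positive control, plus unstained and blocker-only embryos. Measure tissue separately from yolk, which autofluoresces and soaks up lipophilic dyes.

A dose-dependent increase with two unrelated blockers is good evidence for efflux, though it won't identify the transporter. If rhodamine responds and your compound doesn't, suspect poor permeability or a transporter you haven't blocked. If neither responds, sort out the dose and exposure first.

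Crispants are the better choice if you need to name a gene, and could fit into your last three weeks if you order guides early. For a P-glycoprotein-like result, target abcb4, since zebrafish lack abcb1. Use three guides with Cas9 protein and confirm editing, bearing in mind that maternal product can mask an early effect. I'd only use morpholinos if a neighbour has a validated translation blocker to spare, as the oligos and specificity controls would eat your budget.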